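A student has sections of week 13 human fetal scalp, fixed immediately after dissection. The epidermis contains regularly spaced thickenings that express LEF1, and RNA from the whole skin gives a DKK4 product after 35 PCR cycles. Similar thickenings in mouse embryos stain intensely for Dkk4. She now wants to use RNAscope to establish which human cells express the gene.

Start with how each signal arises. Ideal PCR turns N templates into N × 2^c copies after c cycles, so even traces can produce a band. Staining instead follows roughly this relation:

Dots per cell = transcripts per cell × fraction preserved × detection efficiency + background.

For DKK4 in uncultured human fetal placodes, the first factor appears close to zero, despite expression of WNT targets such as LEF1. She should therefore expect background alone. However, degraded RNA, a failed probe or a section lacking placodes would look identical, so each must be excluded.

Co-staining for EDAR establishes that placodes are present and RNA is preserved. Testing detection efficiency requires raising the transcript number, which she can do by culturing fresh human skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. A vehicle explant accounts for the weak induction caused by culture itself.

If stimulated tissue stains, scarcity explains the blank native placodes, and DKK4 is below detection. Otherwise, the assay remains unproven. The supporting evidence is narrow, and neither outcome excludes trace or transient expression.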